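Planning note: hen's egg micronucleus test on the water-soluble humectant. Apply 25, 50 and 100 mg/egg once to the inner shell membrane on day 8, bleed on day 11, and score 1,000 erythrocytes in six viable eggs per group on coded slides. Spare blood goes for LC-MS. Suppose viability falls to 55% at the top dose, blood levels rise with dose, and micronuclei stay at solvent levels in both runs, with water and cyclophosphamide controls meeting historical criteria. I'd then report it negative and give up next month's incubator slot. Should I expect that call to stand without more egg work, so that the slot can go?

On day 8 the humectant lands on the inner shell membrane, just above the vessels of the chorioallantoic membrane. At 100 mg it will probably draw water towards itself before it diffuses inward, and that osmotic load may account for some deaths. A compound that stayed on the membrane could kill embryos without reaching the target cells, but blood levels that rise with dose rule this out. The erythroid cells are bathed in the very fluid you are analysing.

Over the next three days the compound passes through the yolk sac and liver, both metabolically active, while erythroid cells keep dividing. Rapid clearance of a single dose is not a serious concern when the compound is still measurable at bleeding. A cell damaged early has time to divide and form a micronucleus, and the spleen is too immature to remove it efficiently, so it should still be circulating on day 11. The cyclophosphamide response confirms that activation, division, staining and scoring all worked in these batches of eggs.

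Only survivors reach the slide, which raises the possibility that the worst affected embryos died or that toxicity slowed division enough to hide damage. However, 55% viability is above the usual 40% floor for an evaluable group, you still score six viable eggs, and the two lower doses are equally flat. A response masked by toxicity at 100 mg would be expected to show at 50 or 25 mg. Nor is there a case for going higher, since 100 mg per egg is the conventional maximum and already kills nearly half the embryos. Coding protects the counts from the scorer's expectations, and agreement between two valid runs makes a chance miss unlikely.

On those results, you would have demonstrated exposure, an adequate top dose and a reproducible absence of effect, leaving nothing that another set of eggs is likely to resolve. You should expect the call to stand. Report the humectant as negative under the conditions of this test and give up the slot.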